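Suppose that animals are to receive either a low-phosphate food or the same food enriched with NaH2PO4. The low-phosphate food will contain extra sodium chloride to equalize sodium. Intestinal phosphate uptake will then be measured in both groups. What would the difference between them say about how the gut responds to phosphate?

Each mole of NaH2PO4 brings sodium, phosphate and acid. Sodium chloride cancels only the sodium, so:

Observed difference = effect of phosphate and acid together.

Such diets can paradoxically raise uptake, perhaps through acidity. In rat jejunum, the rise is absent when every diet is at pH 7.2, but results vary between laboratories, so test yours.

To remove the acid term, add a group given equal phosphorus as K2HPO4 and NaH2PO4, about 7:3 by weight. Confirm in water slurries that its food matches the control's pH, and account for the potassium. Attribute a rise to phosphate only if this group shows it too.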